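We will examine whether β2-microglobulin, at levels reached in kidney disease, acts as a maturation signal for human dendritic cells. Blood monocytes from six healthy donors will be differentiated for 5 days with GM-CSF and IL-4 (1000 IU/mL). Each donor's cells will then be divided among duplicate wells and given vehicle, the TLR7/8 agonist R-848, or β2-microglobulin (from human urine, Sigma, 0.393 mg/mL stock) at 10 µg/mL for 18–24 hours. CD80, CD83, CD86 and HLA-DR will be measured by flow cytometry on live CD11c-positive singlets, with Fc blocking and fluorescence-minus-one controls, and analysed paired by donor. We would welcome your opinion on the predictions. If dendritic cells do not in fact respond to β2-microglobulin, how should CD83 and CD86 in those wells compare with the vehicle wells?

Let's list what the protein wells receive that the vehicle wells don't. Going from 393 to 10 µg/mL, we add about 2.5% stock by volume, which a matched vehicle covers. We also add whatever came through purification from urine, and that does not cancel.

The main concern is endotoxin. Urine collection and processing readily introduce bacterial products, and a protein purity specification says nothing about them. Monocyte-derived dendritic cells begin maturing at roughly 0.1–1 ng/mL LPS. At our dose, that requires only 10–100 parts per million by mass, or about 0.1–1 EU/µg. Even proteins sold as low in endotoxin are often specified only as below 1 EU/µg, so an uncertified urinary preparation could easily reach it.

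Adding the protein after day 5 spares differentiation, but 18–24 hours is ideal for LPS-driven maturation. Donor pairing and staining controls won't help, because the upregulation would be real, and R-848 shows only that the cells can mature.

So we should not expect a match to vehicle just because β2-microglobulin is inactive. Unless this lot is unusually clean, CD83 and CD86 will probably be higher, possibly approaching R-848 levels, although only testing the lot can settle the size. We should assay its endotoxin with a spike-recovery check, aiming below roughly 0.01 ng/mL in the well, and compare endotoxin-depleted protein and LPS at the matching dose. We should also add polymyxin B or a TLR4 inhibitor, remembering that the inhibitor would block any true TLR4 action of the protein too. With clean, inactive protein, both markers should match vehicle.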